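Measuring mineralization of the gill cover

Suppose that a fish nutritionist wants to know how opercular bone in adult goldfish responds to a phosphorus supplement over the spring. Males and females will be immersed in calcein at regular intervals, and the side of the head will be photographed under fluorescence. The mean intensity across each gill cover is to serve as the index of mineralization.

First establish whether any signal comes from the skin. Breeding male goldfish carry tubercles on their gill covers, and keratinized tubercle caps in fish can take up calcein intermittently, so an outline could mistake skin changes for mineralization. Stain a few fish per group and inspect them face-on and edge-on at the bone settings, restaining after two weeks if no surface spots glow. If spots glow, compare intensities with and without them. Where the difference matters, try mapping tubercles in reflected light and fluorescence, then measuring one region clear of them and their glow in all fish throughout.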